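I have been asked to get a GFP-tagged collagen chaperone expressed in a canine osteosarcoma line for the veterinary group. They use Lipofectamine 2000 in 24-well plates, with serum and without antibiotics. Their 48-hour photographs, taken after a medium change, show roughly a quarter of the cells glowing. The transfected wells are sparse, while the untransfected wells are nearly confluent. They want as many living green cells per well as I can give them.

Much of the cell loss after lipofection can be caspase-dependent apoptosis, and photographs of attached cells leave out the casualties. Serum and antibiotic-free medium do not directly block that death. A sensitive line can still lose half its cells, so I will try a pan-caspase inhibitor, added before the complexes and left in. This can raise both survival and the expressing fraction, although why expression improves is unsettled.

1. I will dissolve Q-VD-OPh at 50 mM in DMSO.
2. Twenty minutes before transfection, I will bring the complete medium to 100 µM. That takes 1 µL of stock per 500 µL well and gives 0.2% DMSO.
3. I will add the complexes straight into that medium.
4. I will keep the inhibitor present until the 48-hour readout, including it in any fresh medium. If the group needs longer, I can then wash twice and return to ordinary medium.

The evidence is narrow and comes from human cancer lines, so I need to check that dog cells respond. I will run triplicates with inhibitor or matched DMSO, plus untransfected wells. I will also try 10 and 30 µM and keep the lowest fully effective dose.

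At harvest, I will pool floating and attached cells, count them, and measure dye exclusion and GFP. My yield is total cells × viable fraction × GFP-positive fraction among viable cells. Reduced PARP cleavage would confirm that I had blocked apoptosis. If these cells die independently of caspases, I expect little gain.

Before starting, I should ask what the chaperone is for. Simple localization is a reasonable use, but rescued cells may still be stressed, which would complicate signaling measurements. If the group is studying apoptosis or another caspase-dependent process, I must leave the inhibitor out.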